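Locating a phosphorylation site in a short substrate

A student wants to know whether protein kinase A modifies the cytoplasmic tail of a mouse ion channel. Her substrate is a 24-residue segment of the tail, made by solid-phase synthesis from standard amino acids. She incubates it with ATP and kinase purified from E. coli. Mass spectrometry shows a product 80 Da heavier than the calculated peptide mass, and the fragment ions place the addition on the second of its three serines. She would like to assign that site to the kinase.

Before assigning a site, consider whether the substrate could have carried phosphate into the reaction. This matters for substrates expressed in E. coli, whose own kinases can modify serine, threonine and tyrosine on a foreign protein. A spectrum does not reveal when a phosphate was attached, so such substrates need a baseline site map from the same batch.

This peptide, however, was assembled chemically from unphosphorylated building blocks and has never been inside a cell. Only the enzyme came from bacteria, and any phosphate on the enzyme does not contribute to the peptide's mass. The student can therefore interpret the result in the ordinary way, with no phosphatase pretreatment.

A gain of 80 Da corresponds to one phosphate. She should confirm that fragment ions on either side of the second serine distinguish it from the other two, and repeat the reaction with the routine controls: no ATP, no kinase and inactive kinase. If the product forms only in the complete reaction, she can report that protein kinase A phosphorylates this serine in vitro.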